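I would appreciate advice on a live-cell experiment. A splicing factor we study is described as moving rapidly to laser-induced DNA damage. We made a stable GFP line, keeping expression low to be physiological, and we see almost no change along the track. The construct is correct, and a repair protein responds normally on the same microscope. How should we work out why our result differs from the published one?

Start by comparing your expression level with the published one, then irradiate cells expressing roughly two to four times your current amount, noting their brightness beforehand. At low expression, most molecules may be tied up in splicing, leaving few to reach a track. Overexpression can provide spare ones, so both results could be correct. Your repair protein control cannot detect this difference.

Next, try releasing the protein in your stable line. Give separate dishes vehicle, 50 μM DRB or 100 nM spliceostatin A for about an hour. Although DRB removes nascent RNA, it may reveal a stripe.

Record immediately after damage, subtract background, and normalize the track's change from baseline to that of the nucleus as a ratio. Use undamaged regions and GFP alone as controls.

If all three interventions uncover recruitment, availability probably matters. Support for this mechanism is limited, so look for faster photobleaching recovery in treated, undamaged nuclei. Whether the native factor ordinarily accumulates will remain a separate question.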